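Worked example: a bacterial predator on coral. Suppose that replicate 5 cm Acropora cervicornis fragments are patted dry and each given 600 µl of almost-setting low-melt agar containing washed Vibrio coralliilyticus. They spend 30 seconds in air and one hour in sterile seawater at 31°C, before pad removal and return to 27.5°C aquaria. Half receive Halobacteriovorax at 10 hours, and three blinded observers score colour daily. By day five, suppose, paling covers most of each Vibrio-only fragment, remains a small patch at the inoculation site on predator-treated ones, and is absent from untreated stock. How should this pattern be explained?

Start with the pad, since warm agar, air exposure and an hour at 31°C could injure tissue, and untreated stock experiences none of these. Low-melt agar near setting is only around 30°C, however, and 600 µl quickly reaches water temperature. More importantly, both inoculated groups received the same handling. Pad injury could account for the small patch, but for it to explain the spreading paling, the predator would somehow have to reverse physical damage.

Next, follow the Vibrio. Washing removes most culture products, and removing the pad takes away unattached cells, leaving those in mucus and tissue to multiply. They have ten hours to cause local damage before Halobacteriovorax arrives. The predator then invades and lyses accessible cells, multiplying as it goes, but cannot restore symbionts or tissue already lost. It could also eat other Gram-negative residents, although the freshly introduced Vibrio is the obvious prey.

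The best explanation is that Vibrio caused progressive paling and Halobacteriovorax arrested it, most likely by predation. The remaining patch fits damage done before the predator took effect. A sterile pad would show whether handling contributes to that patch, and Vibrio counts would confirm the mechanism, but the protection stands as observed.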